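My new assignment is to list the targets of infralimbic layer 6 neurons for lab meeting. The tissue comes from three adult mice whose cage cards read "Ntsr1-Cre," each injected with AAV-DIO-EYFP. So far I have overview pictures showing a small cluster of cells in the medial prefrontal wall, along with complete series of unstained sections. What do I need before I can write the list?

I need evidence that these are layer 6 cells, because labs disagree about this driver in prefrontal cortex. GN220 can skip layer 6 entirely and label a few layer 5a neurons projecting densely to accumbens. A line listed as GN209 labels largely layer 6 corticothalamic neurons, with some layer 5. I'll ask which we bought, though the founder explanation remains untested and only staining will settle our case. I'll assign layers with calbindin (2/3), Ctip2 (5b and 6) and FoxP2 (6), immunostain EYFP, and image accumbens alongside thalamus. Before interpreting an empty thalamus, I'll count labeled cells.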